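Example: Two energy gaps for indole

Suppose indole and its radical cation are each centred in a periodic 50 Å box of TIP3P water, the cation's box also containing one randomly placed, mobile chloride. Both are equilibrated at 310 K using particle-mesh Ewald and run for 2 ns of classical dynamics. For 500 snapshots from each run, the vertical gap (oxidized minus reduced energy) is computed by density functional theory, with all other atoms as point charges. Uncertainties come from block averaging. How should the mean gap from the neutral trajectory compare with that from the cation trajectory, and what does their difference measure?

Let's draw two free-energy parabolas. Around neutral indole, water is not arranged to stabilise a positive charge, so removing an electron is expensive. Around the cation, water has already reoriented, making the same gap smaller. Under linear response, we get means of ΔG + λ and ΔG − λ, where λ is the reorganization energy.

We should check the chloride, since only one box contains it. At a typical 25 Å, its bare potential lowers the gap by roughly 0.6 eV. However, our point charges also include the water polarised around it, which screens most of that at indole. Persistent ion pairing would matter, but is unlikely at this dilution.

We also have water with no electronic polarisability. Real water responds partly at once to ionization, whereas TIP3P assigns all its response to nuclear motion. This preserves the ordering but can inflate the solvent contribution by roughly half or more.

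We therefore expect the neutral trajectory's mean gap to be larger, by roughly 3 to 4 eV. The difference measures 2λ for this model, mostly from solvent rearrangement, so we halve it to obtain λ, which will probably exceed the value in real water.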